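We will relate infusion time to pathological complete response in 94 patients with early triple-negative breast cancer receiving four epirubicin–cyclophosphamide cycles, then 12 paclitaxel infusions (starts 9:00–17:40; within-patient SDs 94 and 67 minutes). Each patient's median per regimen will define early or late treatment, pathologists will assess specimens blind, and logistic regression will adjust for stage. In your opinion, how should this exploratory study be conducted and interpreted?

The first consideration is whether a median represents a patient's treatment time. Within-patient SDs of 94 and 67 minutes are modest against a window of almost nine hours, although patients near the cut-off will receive infusions on both sides of it. This blurs the contrast, particularly for the four epirubicin–cyclophosphamide cycles, but should not create an association.

Scheduling could also track fitness, travel or treatment delays, which stage adjustment would miss. These would need a strong relationship with both timing and response to produce a large effect, and comparing baseline features and delivered dose would expose obvious imbalances.

Precision is the tighter limit. With about 47 patients per group, the response difference will have a 95% interval of roughly ±20 percentage points.

The study can reasonably proceed as planned. Cut-offs and the primary regimen should be specified beforehand, the regression kept small, and each group's actual infusion times reported alongside response rates and adjusted odds ratios. A secondary analysis should treat time continuously. A clear difference would justify a randomised scheduling trial without establishing causation, while a null result would leave moderate effects, and effects outside the sampled hours, unresolved.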